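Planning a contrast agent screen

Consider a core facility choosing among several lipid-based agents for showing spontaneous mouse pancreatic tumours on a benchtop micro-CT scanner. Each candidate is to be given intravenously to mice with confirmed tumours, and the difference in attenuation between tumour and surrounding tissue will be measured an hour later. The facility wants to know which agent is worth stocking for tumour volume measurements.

A tumour that is indistinct an hour after injection can be visible a day later. The liver agent Fenestra LC accumulates in primary KPC pancreatic tumours, so that SARRP cone-beam CT shows vessels at one hour and a patchily bright mass at 24 hours. A screen ending at one hour would discard it. Other lipid agents and scanners need checking, and that check must extend to the following day.

For each candidate, including Fenestra LC, scan a few mice before injection and 24 hours afterwards, initially at the supplier's dose. Separate the mass from enhancing liver and spleen on anatomical grounds. Draw the region of interest around its full extent, since restricting it to bright areas can omit tumour and underestimate volume. Finally, image the removed tumour together with liver, kidney and adjoining tissue.

The facility should stock an agent whose enhancement both matches the tumour and distinguishes it from its surroundings, and should reject none before seeing the next-day images.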